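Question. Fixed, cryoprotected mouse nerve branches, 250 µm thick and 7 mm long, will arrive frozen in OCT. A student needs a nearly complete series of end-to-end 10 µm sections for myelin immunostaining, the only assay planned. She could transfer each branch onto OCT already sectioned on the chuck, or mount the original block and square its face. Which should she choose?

Model answer. Extra handling raises fears for RNA, but no RNA will be measured.

More important is that a long, narrow target must coincide with a plane. Squaring its casing cannot ensure this, because the target may have set sloping or arched inside, and the error grows with length. Here 1° displaces one end by about 120 µm, halving the 25 possible full-length sections, while 2° removes virtually all of them. Fibres leaving the plane could be mistaken for interrupted myelin.

She should transfer the branch, since a bed cut by the blade is already parallel to the blade's path. After facing it, she locks the head and marks the chuck's rotation. She strips old OCT from the cold nerve, settles its whole length on the bed, adds chilled OCT and freezes it at once. She then retracts the head, reseats at the mark and equilibrates before cutting. A spare branch should confirm that both ends appear together and that myelin staining survives the transfer.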